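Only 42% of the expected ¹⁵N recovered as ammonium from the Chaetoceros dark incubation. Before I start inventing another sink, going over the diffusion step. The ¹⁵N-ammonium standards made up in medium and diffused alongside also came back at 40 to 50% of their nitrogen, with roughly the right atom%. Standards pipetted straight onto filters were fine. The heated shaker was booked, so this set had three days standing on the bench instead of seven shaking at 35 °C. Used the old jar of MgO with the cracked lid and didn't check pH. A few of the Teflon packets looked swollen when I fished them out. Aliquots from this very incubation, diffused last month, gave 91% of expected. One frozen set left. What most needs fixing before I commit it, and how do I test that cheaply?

Incomplete diffusion needs fixing first, most likely from three days cold and still. Correcting 42% for the standards' recovery gives 84 to 105%, consistent with last month's 91%, so I don't need another sink. The MgO may also have carbonated and failed to raise the pH, while swollen packets could mean harmless water vapour uptake or leaks that neutralised the acid.

Today I'll add old and fresh MgO to spare medium at about 3 g/L, looking for pH near 9.7. If any swollen packets remain, I'll touch their filters to pH paper, which should read strongly acidic.

Then I'll diffuse unlabelled standards in medium at sample volume and concentration, in triplicate: fresh MgO for seven days shaking at 35 °C, old MgO likewise, and fresh MgO for three days on the bench. Eluting the filters, neutralising and measuring ammonium by salicylate against blanks and directly spiked filters avoids isotope charges. Leaky packets need better seals, and intact swollen ones call for NaCl to about 50 g/L total salt.

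The frozen set waits until standards recover at least 90%. If warm shaking and fresh MgO (baked four hours at 450 °C) fall short, I'll check the bottle caps and extend to 14 days. I should book the shaker now for both runs, and diffuse ¹⁵N standards alongside the real samples.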